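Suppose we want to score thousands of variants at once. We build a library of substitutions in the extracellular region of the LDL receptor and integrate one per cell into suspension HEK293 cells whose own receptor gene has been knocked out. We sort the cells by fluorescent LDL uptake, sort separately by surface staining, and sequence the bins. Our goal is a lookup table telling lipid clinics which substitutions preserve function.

Treat every wild-type-like score as provisional. These are protein-production cells, and such cells can make a defective receptor look sound, possibly by helping it fold. Deeper sequencing would only measure that appearance more precisely, and the knockout only removes background uptake.

So put the apparently normal variants through identical sorts in liver-derived cells and an unrelated non-production line, watching cysteines, glycosylation sites and buried residues especially. Keep expression below saturation. Include wild type, empty vector, benign variants, a binding mutant and a known mild folding mutant. A host that scores that last control as healthy cannot clear anything.

Within each host, subtract empty-vector uptake from both variant and wild type, then divide the first by the second. Draw thresholds from that host's benign and pathogenic controls. Enter "normal" for passing in both new hosts, "damaging" for failing in both, and "host-dependent or indeterminate" otherwise.

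This concern rests on limited evidence from another receptor. Plot your scores host against host to see how much it matters for yours.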